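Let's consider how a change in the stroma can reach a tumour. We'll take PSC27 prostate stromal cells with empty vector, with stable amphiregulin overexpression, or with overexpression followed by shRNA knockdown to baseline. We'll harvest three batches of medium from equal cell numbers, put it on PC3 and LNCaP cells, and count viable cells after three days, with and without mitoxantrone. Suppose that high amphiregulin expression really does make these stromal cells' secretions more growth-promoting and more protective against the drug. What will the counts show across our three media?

The cancer cells encounter only what the stromal cells have left in the medium. Empty-vector PSC27 cells provide the baseline secretions, overexpressing cells provide the more growth-promoting and protective mixture, and knockdown to baseline should return that mixture towards its original state. Harvesting from equal cell numbers keeps a difference in stromal abundance from explaining the comparison.

One concern is that amphiregulin can act on the stromal cells themselves and induce other secreted factors. Knockdown would remove these along with amphiregulin, so reversal would not establish which molecule acts on the cancer cells. However, even if secondary factors carried the whole effect, the counts would fall in the same order. The distinction matters for a claim of direct action, which could be tested by neutralising amphiregulin in the harvested medium, but it does not alter this prediction. The order would change only if the altered secretions persisted after amphiregulin returned to baseline, and nothing given suggests that.

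A second concern is that faster growth alone could leave more cells after mitoxantrone and resemble protection. Here protection is part of the premise, and the untreated wells allow each drug-treated count to be compared with growth in the same medium.

For both PC3 and LNCaP, viable counts at three days should therefore be highest in medium from the overexpressing cells, with empty-vector and knockdown media giving lower, similar counts. Mitoxantrone should reduce counts in all three media, but the overexpression medium should retain the most cells and the largest fraction of its own untreated count, while knockdown should bring that fraction back to about the empty-vector level. The size of the effect may differ between the two lines, but the order should be the same.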